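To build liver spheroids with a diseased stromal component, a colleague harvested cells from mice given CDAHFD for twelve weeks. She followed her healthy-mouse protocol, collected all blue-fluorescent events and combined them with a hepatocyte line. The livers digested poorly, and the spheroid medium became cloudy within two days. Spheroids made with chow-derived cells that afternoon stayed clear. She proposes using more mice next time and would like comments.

More mice would probably give her more contaminated spheroids. CDAHFD livers can carry bacteria, most likely from the gut, and sterile handling cannot exclude what is already in the tissue. The first change below matters most.

1. Include 200 U/mL penicillin, 200 µg/mL streptomycin and 70 µg/mL gentamicin in the digestion, wash, gradient, staining and sorting buffers. Omit them only from the initial EGTA perfusion. Keep antibiotics in the spheroid medium, since sterility is not assured.
2. Perfuse 50 mL of 375 U/mL collagenase I and 2 U/mL dispase at 6 mL/min. Mince the liver and incubate it for 25 minutes at 37°C.
3. Centrifuge at 600 g for 15 minutes and discard the floating fat. Wash in PBS, as Gey's solution can lose cells, and run the Nycodenz gradient.
4. Examine blue fluorescence under 405 nm excitation and green under 488 nm, setting the green gate against chow cells. Expect roughly a third of the cells to be enlarged, droplet-rich and green despite the fibrosis. Blue alone may mix them with quiescent cells.
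5. Sort these fragile cells through a 100 µm nozzle at 25 psi. Display 561 nm side scatter linearly and favor medium scatter. Check trial gates under a microscope, keeping cells with distinct droplets and rejecting opaque, diffusely bright ones.
6. Finish that day and count by hand, because sorter events overstate recovery. Budget for a couple of hundred thousand cells per liver, about a fifth of them dead.
7. Co-stain for desmin, CD45 and F4/80, avoiding green labels. The cells appear to be stellate cells but share features with macrophages.

She should begin with one diet animal, a chow control and a buffer-only well, all inspected daily. If only the diet culture grows bacteria, liver 16S qPCR can help check the source. The antibiotic doses are working values, untested in prolonged spheroid culture, so controls must receive them too.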